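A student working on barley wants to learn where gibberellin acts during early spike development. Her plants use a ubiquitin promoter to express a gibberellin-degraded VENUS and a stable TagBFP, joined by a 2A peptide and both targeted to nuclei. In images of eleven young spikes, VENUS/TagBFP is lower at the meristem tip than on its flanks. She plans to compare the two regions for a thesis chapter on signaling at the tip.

**1. A quick comparison could mistake a feature of the reporter for high signaling at the tip. How?**

It assumes that equal production guarantees an even fluorescence ratio unless hormone intervenes. Yet in the Arabidopsis inflorescence meristem, VENUS-2A-TagBFP expressed from pRPS5a has a reduced central ratio despite lacking a degron. The effect is unexplained and is established only for that promoter, fluorophore pair and tissue. Her barley reporter may or may not have such a bias, so it needs its own baseline.

**2. How should she obtain and use that baseline?**

She should make nondegradable barley lines that retain the sensor's promoter, fluorophores, linker and localization. A hormone-insensitive degron matches best, while a degron-free version provides insurance against silencing. Meristem expression must be verified in the generation imaged.

Using identical conditions for sensor and control, she calculates R = VENUS/TagBFP for nuclei in one cell layer and aligns the spikes by tip and primordium position. She divides each control's values by its flank median and averages across plants, using bins fine enough to resolve the tip. The result, B(x), belongs beside her sensor map.

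She can then display signaling as C − R/B(x), where C is a single constant larger than every ratio. This adjustment is logical but has not been validated, and it requires the bias to multiply both lines' ratios equally.

**3. What would justify concluding that signaling is higher at the tip?**

The sensor must dip further than the control. She calculates tip/flank from uncorrected R for every plant, divides the sensor average by the control average, and bootstraps plants from both lines. The confidence interval should lie clearly below one.

Gibberellin treatment should also reduce R in the sensor alone. A FRET measurement could add independent support, although it reports concentration, whereas degradation also requires receptors. If she has no control, her chapter should describe the lower ratio and leave its cause undecided.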